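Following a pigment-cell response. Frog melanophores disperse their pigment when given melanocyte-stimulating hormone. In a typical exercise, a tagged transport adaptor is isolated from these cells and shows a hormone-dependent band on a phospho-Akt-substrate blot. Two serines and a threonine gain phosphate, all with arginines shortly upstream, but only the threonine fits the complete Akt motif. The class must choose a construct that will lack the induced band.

The best candidate carries substitutions at all three positions. Changing only the threonine is tempting, but Akt-substrate antibodies also detect some PKA-type sites, despite the absence of an arginine five residues before the phosphate. Either serine could thus keep the band visible. Test the triple mutant beside wild type and the single mutants, using resting and hormone-treated cells, and correct each signal for the amount of adaptor recovered. Expect induction to survive single changes. Its disappearance in a functional triple mutant implicates the group, without proving that every member binds antibody.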